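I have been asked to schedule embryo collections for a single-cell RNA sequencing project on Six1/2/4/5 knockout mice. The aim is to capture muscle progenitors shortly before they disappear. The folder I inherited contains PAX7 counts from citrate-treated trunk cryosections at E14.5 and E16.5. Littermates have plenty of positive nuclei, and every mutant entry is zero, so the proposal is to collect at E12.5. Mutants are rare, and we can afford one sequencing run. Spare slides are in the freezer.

Most people would take the earliest zero and collect a couple of days before it. But SIX proteins help drive Pax7, so mutant progenitors may carry too little protein for this stain. Good littermate staining cannot rule that out. I could spend our only run days ahead of the real disappearance, so I need to redo the time course first.

I will use adjacent 10–12 µm sections of lightly fixed mutant back muscle. Limbs are useless for this test, since they lack muscle without Six1 and Six4.

1. I will rehydrate in PBS and assign slides to citrate alone, acetone alone or both, each with a no-primary control.
2. Citrate slides get pH 6 buffer at 95°C for 15 minutes and 20 minutes of cooling.
3. Acetone slides get 10 minutes in acetone at −20°C, then 10 minutes of air-drying. This is the step that can expose mutant nuclei missed with citrate and Triton.
4. I will block in 5% horse serum with 0.5% Triton for 1–3 hours at room temperature.
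5. Primary goes on overnight at 4°C, followed by secondary for 45–60 minutes at room temperature.

The evidence for acetone is thin, and it may either replace or supplement citrate, which is why I need the comparison. Whichever gives the clearest specific nuclear signal in the mutant becomes the protocol for both genotypes at all ages.

Next I will normalize counts to myosin-positive area and record intensity separately, comparing it only across identically processed slides. MYOD and myogenin will help me see whether cells have moved into differentiation.

I will trust a late zero only if the same protocol finds mutant progenitors at another age or site. Then I can book collections for the last stage at which a usable population remains.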